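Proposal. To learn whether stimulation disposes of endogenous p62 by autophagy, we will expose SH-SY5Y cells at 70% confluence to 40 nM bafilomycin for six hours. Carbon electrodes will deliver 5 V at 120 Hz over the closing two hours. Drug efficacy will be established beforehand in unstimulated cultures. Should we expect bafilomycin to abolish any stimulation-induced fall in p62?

Review. That prediction carries a control result into circumstances that the control never sampled. If the stimulus alters the blockade itself, a substrate may decline without any second pathway being involved. Here, falling p62 could be mistaken for non-autophagic disposal.

Be prepared for such a fall. On the limited evidence available, these settings can lower p62 modestly and LC3-II drastically despite bafilomycin. The cause is unknown.

Please establish efficacy during stimulation, using LC3-II, whose larger change is harder to miss. Include vehicle and drug dishes under both sham and stimulation, and harvest when the stimulator stops. If the drug's LC3-II increase is much smaller in stimulated dishes, the block is unverified, and p62 loss cannot be described as independent of autophagy.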